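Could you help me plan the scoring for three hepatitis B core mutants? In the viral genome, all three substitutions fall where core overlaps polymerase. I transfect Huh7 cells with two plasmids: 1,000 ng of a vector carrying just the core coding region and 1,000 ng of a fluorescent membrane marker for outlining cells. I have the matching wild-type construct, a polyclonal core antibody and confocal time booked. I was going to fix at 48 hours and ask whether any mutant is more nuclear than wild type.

Your 1:1 mixture is reasonable. That ratio causes concern when the second plasmid supplies viral polymerase, which tends to keep core cytoplasmic and can weaken a nuclear phenotype. Your second plasmid encodes a membrane marker, and your core vector makes no polymerase. You therefore have no polymerase dose to reduce and no reason to add any. Go ahead with an ordinary localization comparison.

1. Establish how wild type behaves in your cells. Try a few core doses at 24, 48 and 72 hours, keeping total DNA constant with empty vector. Wild type can be quite nuclear early or at low expression, and becomes more cytoplasmic as it accumulates.

2. If your planned conditions leave room to detect increased nuclear staining, keep them. Transfect wild type and all three mutants side by side with the same mixture, and include a well with marker and empty vector to measure antibody background.

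3. Fix and permeabilize the samples together. Use one dilution of the same antibody, add a DNA stain and acquire images at identical settings without saturation.

4. Have someone code the samples. Assign about 500 core-positive cells from each to mainly nuclear, mainly cytoplasmic or mixed categories, using criteria you set beforehand.

5. Perform three independent experiments. Compare each mutant with its accompanying wild type, treating the experiment as the unit of replication.

6. Run a Western blot with a loading control. A poorly expressed mutant might look nuclear simply because there is less of it.

7. Confirm any shift by blotting nuclear and cytoplasmic fractions, with markers for fraction purity. This may miss small differences that imaging detects.

If a mutant is reproducibly more nuclear at comparable expression, report it as a localization change in core expressed without other viral proteins.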